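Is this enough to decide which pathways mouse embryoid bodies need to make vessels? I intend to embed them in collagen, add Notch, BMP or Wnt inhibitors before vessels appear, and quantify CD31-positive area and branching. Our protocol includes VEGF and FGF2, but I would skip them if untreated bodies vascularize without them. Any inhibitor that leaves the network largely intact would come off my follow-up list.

You could discard an important pathway that way. Human stem cell spheroids in fibrin, from one line at least, vascularize similarly with or without added VEGF and FGF2. Yet the Notch inhibitor DAPT prevents evident vessels with the factors, while without them it leaves thinner, shorter vessels covering a similar area. Vessel loss with the BMP inhibitor LDN-193189 is instead understated with supplements. Whether mouse embryoid bodies do this is something to test.

First check that your unsupplemented controls make networks. If they don't, try the lowest supplementation that does. Then run every inhibitor in that condition and in your fully supplemented medium, comparing each with its own vehicle. Measure length and diameter as well as area and branching, and record sheets and rounded cells separately.

Include 20 µM DAPT, 100 µM 8Br-cAMP and 250 nM LDN-193189, with at least three gels per condition in two differentiations. One medium becomes reasonable for similar compounds only if clear effects occur and all agree. Keep a pathway on your list if its inhibitor acts in either medium.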